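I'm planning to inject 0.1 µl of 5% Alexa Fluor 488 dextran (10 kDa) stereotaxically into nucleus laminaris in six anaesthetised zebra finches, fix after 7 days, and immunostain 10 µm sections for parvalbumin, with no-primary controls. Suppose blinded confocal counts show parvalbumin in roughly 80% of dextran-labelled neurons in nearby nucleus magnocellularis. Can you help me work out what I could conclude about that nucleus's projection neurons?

The inference depends first on whether dextran marks projection neurons. A volume of 0.1 µl corresponds to a sphere roughly 0.6 mm across, so some tracer could reach the neighbouring nucleus magnocellularis directly or enter damaged passing axons. To distort the percentage substantially, however, this would have to label many non-projecting neurons with different parvalbumin expression. Magnocellularis consists overwhelmingly of principal neurons that project to laminaris on both sides, so even directly filled cells would mostly belong to the intended population. Inspecting the injection sites and scoring the contralateral nucleus separately, beyond the likely spread, would confirm retrograde labelling in the same sections.

A second concern is false colocalisation from parvalbumin-positive auditory nerve terminals around the cell bodies, which no-primary controls would not reveal. These somata are large enough for confocal sections to distinguish a stained rim from stained cytoplasm, so terminals are unlikely to explain an 80% result when cytoplasmic signal is scored.

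The supported conclusion is that most of the sampled magnocellularis neurons projecting to laminaris, roughly four in five, contain detectable parvalbumin. Because the projection is tonotopic, that figure applies most directly to the region labelled by the injections. The remaining fifth may express parvalbumin below the detection threshold and need not be a separate cell type.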